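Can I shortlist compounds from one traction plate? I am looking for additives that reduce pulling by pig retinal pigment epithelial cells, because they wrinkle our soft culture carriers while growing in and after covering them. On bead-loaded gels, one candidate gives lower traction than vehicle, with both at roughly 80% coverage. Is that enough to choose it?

Best answer: Test closed sheets too. Untreated traction can shrink nearly threefold at closure, so an additive that holds traction steady could go from lowering it to raising it. Whether pig cells do this needs checking.

Run vehicle and candidate together at 80% and 100%, adjusting seeding to keep timing equal, in at least three independent experiments. Compute ln(candidate/vehicle) for traction at each coverage, then the difference between them with a confidence interval. Plot absolute tractions to identify which group shifts, and never pool the two states.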